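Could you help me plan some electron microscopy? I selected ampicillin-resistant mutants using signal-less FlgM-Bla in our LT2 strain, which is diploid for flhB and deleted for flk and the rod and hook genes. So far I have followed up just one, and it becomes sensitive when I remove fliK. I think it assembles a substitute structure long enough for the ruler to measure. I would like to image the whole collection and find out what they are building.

Hold off on imaging, because there may be nothing extra to see. A mildly defective export pore can give exactly that FliK dependence. The likely explanation, not directly measured, is that FliK moves through slowly and has time to flip FlhB without a rod or hook. Sequence fliQ, fliP and fliR in the mutant you tested.

Do not assume the others resemble it. Your second flhB suppresses the usual mutants, so something like half the collection could be secY (prl) strains that pass the unmodified fusion through Sec. Put a fliP deletion into each and streak on ampicillin. For any that grow, sequence secY and check whether a deletion has attached the flgA signal peptide to your reporter.

For those that fail to grow, return to the original isolates and sequence the three pore genes. Make separate fliK deletion and flk-restored derivatives, both of which should lose resistance if the pore is responsible. Then compare FlgE-Bla and FliK-Bla minimum inhibitory concentrations with a rodless control. Expect a drop in most pore mutants, but keep candidates that look normal. Save the microscope for flagellum-dependent isolates that remain unexplained.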